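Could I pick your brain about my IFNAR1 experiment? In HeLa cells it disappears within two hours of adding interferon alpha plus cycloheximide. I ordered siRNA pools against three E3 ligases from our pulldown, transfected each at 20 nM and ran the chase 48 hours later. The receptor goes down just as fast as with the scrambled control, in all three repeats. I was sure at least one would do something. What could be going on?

My best bet is that the relevant ligase is still there. Interferon-induced IFNAR1 degradation mainly uses SCF-βTrCP, whose two paralogues, BTRC and FBXW11, cover for each other.

- Your candidates may be redundant or simply bystanders. Knock down both βTrCP paralogues together at 10 to 20 nM each, and try your three pools combined.
- Knockdown may be incomplete. Check by blot or qPCR, and extend to 72 hours if protein remains.
- A two-hour endpoint can hide a delay. Sample at 0, 15, 30, 60 and 120 minutes, and include cycloheximide alone, since basal turnover could mask an effect on the interferon response.

The quickest way to narrow this down is 1 µM MLN4924, added one to two hours before the chase. Protection points to a cullin ligase and makes βTrCP the priority. Run 100 nM bafilomycin A1 alongside as your stabilisation control, because the receptor is degraded in lysosomes.

If MLN4924 protects but a verified double knockdown doesn't, try dominant-negative cullins to find the family. If it doesn't protect despite loss of neddylated cullins, compare wild-type IFNAR1 with the S535A/S539A degron mutant, expressed at low levels. Equally fast loss would point to another route, and justify CRISPR knockouts of your candidates.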